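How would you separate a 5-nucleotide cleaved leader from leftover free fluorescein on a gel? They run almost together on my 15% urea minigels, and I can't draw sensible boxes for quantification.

I'd remove the free dye from the substrate before running the assay, which is usually easier than resolving it afterwards. Gel purify the labelled pre-tRNA on 8 to 10% urea polyacrylamide, where it runs far behind fluorescein, then elute and ethanol precipitate. For a quicker cleanup, use two successive G-25 spin columns. Precipitation alone tends to leave dye behind, and cleaning up after cleavage risks losing your leader.

For samples you already have, change the gel:

- Use 20% acrylamide (19:1) with 7 M urea, which should slow the leader more than the dye.
- Move to plates 20 cm or longer if you can, and stop while both bands are still well on the gel.
- Pre-run for 30 minutes, flush the wells and load only 2 to 3 µL to keep bands tight.
- Put tracking dyes in a spare lane, since they can mask fluorescence, and scan immediately, because small species diffuse quickly.

Run free dye, uncleaved substrate and a complete digest side by side to identify the bands. If a fast band persists in purified substrate without enzyme, suspect RNA degradation or label loss.

If they still overlap, box both together and subtract the no-enzyme signal, normalizing each to its lane total. That works provided the dye background is small relative to the product.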